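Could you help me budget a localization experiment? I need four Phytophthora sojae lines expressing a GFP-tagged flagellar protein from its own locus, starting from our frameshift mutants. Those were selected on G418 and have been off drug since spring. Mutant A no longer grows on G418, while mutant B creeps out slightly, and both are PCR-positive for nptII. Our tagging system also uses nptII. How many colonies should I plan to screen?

The number depends first on the recipient. Drop B, whose residual resistance would flood your screen with false positives. A can be selected with fresh nptII despite its PCR result, provided its old copy is fully silent. Evidence is sparse, so verify no growth on 50 μg/ml G418, no nptII transcript by controlled RT-PCR, and no resistant colonies from viable protoplasts given no plasmid.

Then run a pilot with a guide-resistant construct and calculate colonies needed as 4 ÷ (fraction correctly edited × fraction of those expressing). Measure both fractions, because correct replacements can be silent.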